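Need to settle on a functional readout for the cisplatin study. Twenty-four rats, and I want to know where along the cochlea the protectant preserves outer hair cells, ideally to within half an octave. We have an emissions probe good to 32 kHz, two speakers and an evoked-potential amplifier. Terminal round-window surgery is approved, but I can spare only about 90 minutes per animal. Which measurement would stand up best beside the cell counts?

Use DPOAEs, which reflect outer hair cell function at roughly half-octave resolution. The round-window microphonic to a single tone is dominated by the base and localizes poorly. The part removed by a second tone about an octave higher can reflect hair cells at that tone's place, but you would have to validate this for cisplatin in rats, so I'd skip the surgery.

1. Record before cisplatin and at the endpoint, with f2 from 4 to 32 kHz in quarter-octave steps, f2/f1 at 1.2 and levels of 65/55 dB SPL.
2. Add growth functions every half octave for thresholds, allowing about 30 minutes altogether.
3. Spend another 30 minutes on tone-pip ABRs at 8, 16 and 32 kHz as a cross-check.
4. Align cell counts to f2 using a rat place-frequency map.

Cisplatin strikes first in the extreme base, beyond your probe's range, so add a 48 kHz ABR if you can deliver and calibrate it. Save the stria too, since damage there can reduce emissions despite surviving hair cells.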